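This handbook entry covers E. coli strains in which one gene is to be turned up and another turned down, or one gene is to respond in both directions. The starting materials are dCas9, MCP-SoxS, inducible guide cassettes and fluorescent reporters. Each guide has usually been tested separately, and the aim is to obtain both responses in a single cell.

Most people begin by pairing an activating MS2 scaffold RNA with a plain repressing sgRNA. Avoid this, because the plain guide appears to win the competition for dCas9 and can erase much of the activation, even without a binding site.

1. **Build every guide on the same scaffold**, such as b2 with one 3′ MS2 hairpin. This matters most, because it should put the guides on an equal footing.
2. Activate from about 81 bases upstream of the transcription start, and repress from downstream of the promoter. Downstream binding blocks transcription even with SoxS attached.
3. Provide MCP-SoxS for both guides, since both now bind it. Excess may raise background.
4. Use tight promoters and moderate induction, because matched guides can still fill all available dCas9.
5. Measure uninduced, singly induced and doubly induced cultures to confirm both functions at your sites.
6. Repeat with a targetless repressing guide, since experience differs between labs and the affinity gap is unmeasured. If inducing it lowers activation, reduce its expression and confirm that repression remains adequate.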